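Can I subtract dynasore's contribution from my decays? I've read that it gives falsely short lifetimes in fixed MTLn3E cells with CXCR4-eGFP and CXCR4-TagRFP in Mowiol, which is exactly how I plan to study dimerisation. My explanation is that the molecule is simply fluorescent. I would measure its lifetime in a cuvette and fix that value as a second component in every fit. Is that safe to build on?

Your explanation is the likely one, but it isn't established well enough to support that correction. What is known is that dynasore treatment adds diffuse light to both channels in those samples and drags the apparent donor lifetime down to about a third. An impurity, or something formed during processing, could also be the emitter. Your fit assumes that whatever glows on the slide decays like the solution in your cuvette.

There is little room for error. Real dimerisation shortens the lifetime by about a tenth, and leftover background with a third of the donor's lifetime can fake that with just 15% of the photons.

You can test the idea. Carry cell-free, untransfected and donor-only wells through the entire protocol, with and without drug, recording lifetime and raw counts in each channel before fixation and after mounting. Believe the fit only if it returns treated donor-only cells, both dim and bright, to the vehicle lifetime.

I'd spend that effort elsewhere. Base the project on dynamin knockdown or a dominant-negative mutant, confirm the block, and leave dynasore out.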